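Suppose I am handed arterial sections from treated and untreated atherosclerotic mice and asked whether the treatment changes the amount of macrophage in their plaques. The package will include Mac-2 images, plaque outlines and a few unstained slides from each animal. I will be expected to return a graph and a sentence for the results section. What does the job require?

Those unstained slides matter most. The images can only give me Mac-2-positive area, because that marker leaves out many CD68-positive cells. It leaves out more as lesions advance and fewer under pravastatin, so I cannot expect the error to cancel between arms. A real difference could look smaller, disappear or point the wrong way.

The mouse evidence comes from brachiocephalic lesions in fat-fed males lacking Apoe, so I should measure the mismatch in whatever model I receive. I will label three to five sections per mouse for both markers and nuclei, with matched IgG controls, and score the full plaque cross section. My graph needs two panels, one for CD68 content and another for the percentage of CD68-positive cells with Mac-2.

Smooth muscle cells can acquire CD68, so I will check actin overlap, remembering that they can also lose actin. Both axes will carry marker names. Until the spare slides are scored, my sentence will report Mac-2-positive area and leave macrophage content undetermined.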